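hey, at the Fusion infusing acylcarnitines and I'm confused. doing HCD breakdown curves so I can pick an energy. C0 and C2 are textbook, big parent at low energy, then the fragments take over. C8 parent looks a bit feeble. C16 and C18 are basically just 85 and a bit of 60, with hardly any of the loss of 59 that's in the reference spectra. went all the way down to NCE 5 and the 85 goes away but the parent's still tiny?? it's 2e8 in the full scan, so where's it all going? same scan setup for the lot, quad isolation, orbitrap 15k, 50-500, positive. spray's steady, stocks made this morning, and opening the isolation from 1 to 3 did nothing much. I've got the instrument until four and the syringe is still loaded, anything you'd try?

My bet is the first mass of 50. In Orbitrap HCD scans on the Fusion, ions above roughly five times the first mass can be poorly detected, probably because the whole range isn't transmitted efficiently. That puts your limit near 250, which fits your series: 162 and 204 are fine, 288 is feeble, and 400 and 428 vanish along with their losses of 59. If you were just overfragmenting, the parent would have come back at NCE 5.

Not every lab sees this, so check it on yours. Stay on C16 at NCE 5 and change only the first mass, from 50 to 70, 80, 100 and 150. Watch the absolute intensity of 400.34 and the injection time. If the parent jumps, that's it. Then go to NCE 25 or so and look for 341.27.

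For the curves, keep 50 for C0 and C2. For the rest I'd start at 80, which keeps 85.03 and sacrifices 60.08. That's good to about 400, so borderline for C16 and C18. If they need a higher start, or you want the 60, run two scans per energy, say 50-200 and 150-500, and plot them separately.

If the parent doesn't recover, keep the first mass at 150 and try these:

- Switch to ion trap isolation. If that restores it, suspect the quad calibration, though your wider window makes this less likely. Trap isolation will get you through today.
- Read the same HCD scan out in the ion trap. A healthy parent there points to transfer into the Orbitrap, so use the trap for now.
- If it's weak in both, compare with a SIM scan of the same window. Strong SIM and weak HCD suggests poor trapping during HCD. Save both and ask whoever looks after the instrument to check the calibration.

Before four, with the scan range settled, record NCE 10 to 60 in steps of 5, about 20 scans each, doing C16 and C18 first. Redo C8 too, since its curve is probably skewed. Pick the energy from absolute fragment intensities, because percent of base peak hides this sort of loss.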